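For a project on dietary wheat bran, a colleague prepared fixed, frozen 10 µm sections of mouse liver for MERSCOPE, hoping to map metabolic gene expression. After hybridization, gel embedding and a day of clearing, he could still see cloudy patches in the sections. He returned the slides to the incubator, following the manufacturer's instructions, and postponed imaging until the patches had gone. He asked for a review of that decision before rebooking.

Waiting for a section to disappear causes trouble in material such as young wheat inflorescence. That tissue can remain visible while being perfectly fit to image, most likely because protease and detergent leave plant cell walls behind. In this project, wheat is only part of the diet. The sections are mouse liver, which has no cell walls, so the cloudy patches are reasonably read as protein or lipid that has yet to be removed. Such residue can scatter light and raise the background.

His decision was right. He should continue clearing at the temperatures and within the time limits that the manufacturer gives for fixed, frozen animal tissue, and look at the slides daily. If the patches persist, he should turn to the manufacturer's advice for tissue that resists clearing. Once the sections are transparent, he can wash them, stain with DAPI and PolyT, and load as usual. He can go ahead and rebook, allowing a little slack for the remaining clearing.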